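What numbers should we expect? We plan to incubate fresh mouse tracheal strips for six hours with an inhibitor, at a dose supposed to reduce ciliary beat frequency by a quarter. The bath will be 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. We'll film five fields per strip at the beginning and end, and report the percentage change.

Best answer: Quite possibly you'll see little change, and it helps to work out why. You are measuring an effect against a value taken hours earlier in a living preparation. What you get is the effect combined with whatever the preparation would have done anyway, and opposing changes can cancel.

Left untreated in this bath, mouse trachea beats roughly a third faster after six hours. Take a strip starting at 22.5 Hz, which would reach about 30. If your inhibitor removes a quarter of that, you are back at 22.5, and you would dismiss a compound that worked exactly as intended. Those figures are only illustrative, since the evidence on the size of the rise is thin and its cause is unknown.

Your solution is a reasonable one. It sustains frequency for twelve hours at 37.5 °C even though it has no added calcium, magnesium or buffer, but that doesn't mean a flat baseline. Don't remove the glucose in search of one, because untreated tissue then slows to about 17 Hz by six hours, which would exaggerate the inhibition.

Measure your own drift in a six-hour pilot. In the experiment, incubate a vehicle-treated strip from each mouse alongside the inhibited one, film both at six hours, and calculate the percentage reduction between those two strips.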